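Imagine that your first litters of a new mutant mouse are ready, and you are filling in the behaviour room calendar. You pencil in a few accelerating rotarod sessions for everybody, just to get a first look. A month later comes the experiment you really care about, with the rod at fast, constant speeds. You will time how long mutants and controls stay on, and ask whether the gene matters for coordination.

Put the experiment you care about first. If it has to wait, keep some littermates off the rod until then.

Why? Your first look is also a lesson. An unsteady mutant may learn enough from it to keep up at every speed you later try. You'll object that the controls got the same lesson. They did, but they may have had less to gain, and adding mice won't fix that.

Suppose you've already run those sessions. Write down who had how many trials, and when. Then set a tough task they've never seen, such as rapid reversals, and repeat the old task at that age so you can recognise ordinary decline. Look at each trial and each sex before you average.

If mutants struggle only when naive or facing something new, suspect compensation, remembering that the new task is also harder. If they cope there too, coordination is probably preserved. Our evidence here is modest, so to be sure, randomise training and see whether it shrinks the genotype difference.

And if you can't check, say "no detectable difference in previously trained mice, which may have compensated."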